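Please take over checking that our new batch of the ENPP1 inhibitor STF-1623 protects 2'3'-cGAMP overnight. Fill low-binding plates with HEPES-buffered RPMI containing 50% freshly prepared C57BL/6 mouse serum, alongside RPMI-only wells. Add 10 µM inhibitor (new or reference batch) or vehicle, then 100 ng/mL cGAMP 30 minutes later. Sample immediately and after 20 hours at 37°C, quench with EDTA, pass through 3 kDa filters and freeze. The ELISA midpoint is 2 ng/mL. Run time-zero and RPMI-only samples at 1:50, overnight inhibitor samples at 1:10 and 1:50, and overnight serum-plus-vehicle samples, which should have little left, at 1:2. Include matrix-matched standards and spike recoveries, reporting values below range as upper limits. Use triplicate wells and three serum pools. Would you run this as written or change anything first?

Overnight protection is demanding because even slight residual enzyme activity has twenty hours to act. The starting cGAMP is about 150 nM, and its half-life in half-strength mouse serum might be roughly tens of minutes, so vehicle wells should be essentially empty. STF-1623 acts at low nanomolar concentrations, placing 10 µM roughly a thousandfold or more above what inhibition requires. Slowing a twenty-minute half-life a thousandfold would lose only about 4% overnight. Even a tenfold reduction in free inhibitor would leave about two thirds, and neither serum ENPP1 nor cGAMP is abundant enough to exhaust or outcompete the compound.

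The dilutions fit the assay. Intact cGAMP at 1:50 gives 2 ng/mL, exactly the midpoint, while 1:10 brings a sample with 20% remaining to the same place. Vehicle samples at 1:2 reach the midpoint with 4% remaining, and lower values can fall below range without harming the comparison. That dilution carries more serum filtrate and EDTA into the ELISA, but matrix-matched standards and spike recoveries address the resulting interference.

Degradation during handling could lower the vehicle starting value. However, immediate sampling is short relative to the likely half-life, EDTA removes the metals ENPP1 needs, and filtration separates the enzyme from cGAMP, which at about 0.7 kDa should pass freely. The RPMI-only wells independently show the input and any non-enzymatic loss. Endogenous serum cGAMP should be negligible beside the spike, and an inactive serum pool would reveal itself through cGAMP surviving with vehicle.

The large inhibitor excess does mean that a somewhat weaker batch could look identical to the reference. That would matter for a potency comparison, but the stated question is whether the new batch protects cGAMP overnight, which this design measures directly.

The check should be run as written. Confidence is fairly high that the risk of a misleading result about overnight protection at 10 µM is small.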